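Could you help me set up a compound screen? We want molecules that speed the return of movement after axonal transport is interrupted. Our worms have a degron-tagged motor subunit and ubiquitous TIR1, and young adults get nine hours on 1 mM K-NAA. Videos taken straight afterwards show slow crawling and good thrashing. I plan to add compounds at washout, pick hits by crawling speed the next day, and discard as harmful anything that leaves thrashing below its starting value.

Movement scores like these arise at the end of a chain: the motor disappears, transport stops, and each behaviour gives way after its own delay, sometimes many hours later. Removing auxin does not promptly restore the motor. Thrashing could therefore fall overnight with no compound present, and your filter would throw out harmless or helpful molecules. Run this pilot first.

1. Establish when crawling and thrashing each decline on continuous K-NAA. This matters most. Cover about 1 to 24 hours, with starts offset so that ages agree at testing. Use young adults, because the order can differ in larvae.

2. Set your nine hours against those onsets. A behaviour with a later onset will look nearly normal when you add compounds, even though it needs the motor.

3. Quantify the motor after washout for every pulse length you might use. Longer pulses tend to leave poorer recovery, so take the shortest that gives a usable crawling defect.

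4. Add the hours of low protein after washout to those during exposure. If the sum passes the thrashing delay, plan for a possible decline during the screen.

5. Score both behaviours in vehicle-treated worms at removal and one and two days later, alongside unpulsed worms of the same age. Label each as unaffected, recovering, persistently impaired or delayed in onset.

6. Compare tagged worms with and without TIR1, giving neither auxin. Weaker thrashing with TIR1 suggests leaky degradation and may flag sensitivity to prolonged partial loss.

Then rewrite the filter so that each compound is judged against pulsed, vehicle-treated worms at the same hour, and test for harm in unpulsed worms too. If thrashing stays poor while the motor is still low, it may just need more protein, so do not call it permanent damage. The evidence for such late declines is narrow, and your pilot will show whether this strain has one.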